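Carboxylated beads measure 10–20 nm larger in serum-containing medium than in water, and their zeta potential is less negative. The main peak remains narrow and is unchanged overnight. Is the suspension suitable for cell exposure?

Yes, it looks suitable. An increase of 10 to 20 nm and a less negative zeta potential are what you'd expect from a serum protein corona, with the medium's salts also screening the charge. The narrow peak holding overnight shows that the beads remain dispersed, as the protein layer stabilises them despite the weaker charge.

Prepare the exposure suspension the same way, keeping the serum lot, serum percentage and mixing order constant, and avoid an intermediate dilution in serum-free medium. A consistent preincubation, such as 30 to 60 minutes at 37 °C, helps keep the corona comparable between experiments. Report size and zeta potential in both water and medium, since the coated bead is what the cells encounter.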